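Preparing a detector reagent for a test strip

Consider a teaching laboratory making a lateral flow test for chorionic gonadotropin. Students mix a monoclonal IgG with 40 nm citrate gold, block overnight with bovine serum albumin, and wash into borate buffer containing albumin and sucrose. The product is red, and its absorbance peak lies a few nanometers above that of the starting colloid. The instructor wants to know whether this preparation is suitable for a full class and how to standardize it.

Whether adsorption is adequate depends largely on what the gold meets afterward. Overnight backfilling with excess PEG-thiol, followed by washing, can reduce adsorbed antibody to undetectable amounts, even when it was applied first and below saturation. The likely cause is displacement by thiol. Such particles call for a sulfur-terminated PEG linker, which retains approximately half the input. Laboratories disagree about how general the loss is, so anyone using that backfill should measure retention with and without the linker.

Here the blocker is albumin, and no thiol reagent is added at any stage. Ordinary passive adsorption is therefore appropriate, and it is standardized in the usual way.

1. Transfer the antibody into a low-salt buffer, since salt aggregates unprotected gold.
2. Adjust small portions of colloid to several pH values between about 7 and 9, and add a range of antibody amounts at each.
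3. After about 15 minutes, add sodium chloride to roughly 1%. Select the pH at which the least antibody keeps the suspension red.
4. Prepare the full batch at that pH with slightly more than this minimum, omitting the salt challenge. Mix gently for 30 to 60 minutes.
5. Add albumin to about 1% and block as before.
6. Centrifuge, discard the free antibody, and wash. Resuspend in the storage buffer at the same optical density for every batch.
7. Run strips with hormone-free sample and a dilution series of hormone. Include gold coated only with albumin as a negative control.

Accept the batch if it flows cleanly, colors the anti-IgG control line, and produces a test line only when hormone is present. These routine checks show that working antibody is on the particles, and the class can use the conjugate without further modification.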